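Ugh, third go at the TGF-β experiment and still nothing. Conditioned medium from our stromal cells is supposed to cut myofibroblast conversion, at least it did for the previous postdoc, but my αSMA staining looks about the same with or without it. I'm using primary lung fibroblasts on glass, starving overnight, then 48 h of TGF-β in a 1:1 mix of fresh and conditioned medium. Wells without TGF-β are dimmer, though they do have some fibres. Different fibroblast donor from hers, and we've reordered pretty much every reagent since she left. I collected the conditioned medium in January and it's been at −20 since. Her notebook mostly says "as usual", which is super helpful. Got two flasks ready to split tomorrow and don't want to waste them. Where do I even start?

Start with fresh conditioned medium, since activity lost at −20 is my best bet. Put stromal cells on to condition now, for 24 to 48 hours in your starvation medium, then spin it and store spare aliquots at −80.

The other suspects, in order, are these:

- The new TGF-β may be more potent and swamping the inhibition, which a lower dose would fix.
- Glass is stiff enough to activate fibroblasts, which may explain the baseline fibres and narrow your window. Use early passages and try soft hydrogels if induction is weak.
- This donor may respond poorly, so thaw hers if any vials remain.

Tomorrow, seed one flask onto coverslips and passage or freeze the other. Once the medium is ready, test 0, 0.5, 2 and 5 ng/ml TGF-β with fresh, January or unconditioned medium, all 1:1 with matched serum. Add a 10 µM SB431542 control to show what suppression looks like, and quantify at fixed exposure, as partial effects are easily missed by eye.

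If only fresh medium works, blame the old batch, and if both work only at low TGF-β, it was dose. If only the inhibitor works, try another donor and earlier-passage stromal cells. Message the postdoc too, asking about conditioning density, timing and whether she pretreated.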